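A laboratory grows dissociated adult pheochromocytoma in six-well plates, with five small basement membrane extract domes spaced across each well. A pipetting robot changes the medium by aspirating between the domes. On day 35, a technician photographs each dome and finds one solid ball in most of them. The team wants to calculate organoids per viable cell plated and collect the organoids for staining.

**1. Does counting the balls give the yield?**

No. Cells inside a dome can form a web that contracts into a dense cluster of unknown role. Organoids can arise outside the matrix from about two weeks, so these photographs could miss them entirely. Evidence is limited, and this layout needs its own check.

**2. How should the team measure yield?**

They should scan the entire well weekly at 4×, including the gaps, edges and dome depths, ideally starting at plating. Using one size threshold, they should record outside organoids, inside organoid-like structures and dense clusters separately. After excluding dense clusters and any aggregates seen at baseline, they should divide each location's count by the viable cells plated in all five domes and state the day.

**3. What should change in handling?**

The robot aspirates where organoids may lie. The team should instead remove medium by hand from a visibly clear spot and inspect it. At harvest, they should retain the medium and rinse the floor before dissolving the domes, keep dense clusters apart, and rescan to confirm recovery.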